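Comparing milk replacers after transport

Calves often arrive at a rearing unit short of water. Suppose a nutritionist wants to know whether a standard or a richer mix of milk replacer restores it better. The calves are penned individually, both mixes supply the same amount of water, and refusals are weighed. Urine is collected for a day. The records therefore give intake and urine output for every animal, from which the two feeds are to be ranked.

Collect and weigh the faeces on each feed, separately from the urine. A richer mix may deliver more lactose than even a healthy calf absorbs, and unabsorbed sugar holds water in the bowel. Urine can then fall while total loss rises, so intake minus urine may favour the wrong feed.

Dry a sample of each collection to find its water fraction. Then calculate retained water = water consumed − urine − (faecal mass × water fraction) − evaporative losses. Inspect each calf's balance, because a few scouring animals can cancel a whole group's saving in urine.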